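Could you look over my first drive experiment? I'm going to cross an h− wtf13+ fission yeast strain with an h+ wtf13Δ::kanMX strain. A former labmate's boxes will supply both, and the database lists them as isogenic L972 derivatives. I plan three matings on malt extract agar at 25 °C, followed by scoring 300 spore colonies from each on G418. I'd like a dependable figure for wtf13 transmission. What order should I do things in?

Begin with sequencing, because "isogenic" in a database won't exclude wtf18-2. This spontaneous antidote-only allele occurs in some L972 derivatives, and having it in both parents would turn nearly 90% transmission into roughly 50%.

First, amplify the wtf13 locus and its closest antidote-only paralogs, especially wtf18, from your two strains with unique flanking primers. Next, Sanger-sequence the full genes and align them with the reference and wtf13, watching for a driver-matching exon 6. Delete wtf18-2 from whichever strain has it. Once neither does, run your three matings and report the G418-sensitive fraction.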